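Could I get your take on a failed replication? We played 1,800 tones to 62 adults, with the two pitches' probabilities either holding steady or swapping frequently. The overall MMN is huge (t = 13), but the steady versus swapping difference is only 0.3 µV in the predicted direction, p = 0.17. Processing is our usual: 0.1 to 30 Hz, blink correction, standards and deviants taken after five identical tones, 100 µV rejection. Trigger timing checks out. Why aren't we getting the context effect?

My first suspect is the five-identical-tones rule. It discards most of your trials, probably leaving 50 to 60 per tone type and condition. A huge MMN survives that, but the difference between two MMNs is smaller and has about twice the measurement error. The rule also selects locally stable stretches, where the contexts may differ least.

Count the surviving standards and deviants per condition. Then rerun with preprocessing unchanged, requiring only two identical preceding tones for both, which should roughly double your trials. Taking the third tone of each run as the standard keeps counts comparable. Include central electrodes around or just before 200 ms. Put pitch, preceding run length and its interaction with context in a trial-level mixed model, so that local adaptation doesn't masquerade as context. A similar estimate with a tighter interval points to trial loss, while a larger effect after short runs suggests the rule was hiding it.

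Drift left by your 0.1 Hz filter adds noise too. Stronger filtering can help but may distort components, so recover trials first.

The next possibility is simply a small effect. Your numbers imply a 95% interval of roughly -0.1 to 0.7 µV, so check whether that includes the original estimate. At your observed effect size and current noise, 80% power would take about 250 people.

Finally, the manipulation may be weak. Compare your block lengths and swap rate with the original, and check for carryover by splitting on block order.

Report the planned result alongside these exploratory analyses. If it remains inconclusive, I'd next use longer blocks and more deviants per person, with an identical test sequence after each context. Prespecify the two-tone rule, with five as a sensitivity analysis.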